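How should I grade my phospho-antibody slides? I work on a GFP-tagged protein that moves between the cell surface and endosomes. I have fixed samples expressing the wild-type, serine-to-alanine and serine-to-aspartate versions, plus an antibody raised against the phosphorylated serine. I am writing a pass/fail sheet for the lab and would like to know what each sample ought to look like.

The usual sheet demands wild-type staining wherever GFP is bright and blank mutants, but that can fail good slides. GFP shows all the protein, while the phosphorylated form may exist only briefly, after leaving the surface. Trap that pool, using brefeldin A if recycling responds to it, and look for internal staining that is absent from identically treated alanine and knockout samples. Also blot the aspartate version. Some antibodies recognize it, and phosphatases cannot erase its epitope, so it may stain a surface that wild type leaves blank. If recognized, try it as a detection control.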